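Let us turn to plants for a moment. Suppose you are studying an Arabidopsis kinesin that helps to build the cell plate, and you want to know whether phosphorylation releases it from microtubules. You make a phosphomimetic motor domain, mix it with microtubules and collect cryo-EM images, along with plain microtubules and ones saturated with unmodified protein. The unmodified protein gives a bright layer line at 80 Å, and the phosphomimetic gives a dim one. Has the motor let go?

You cannot tell yet. That line reports how much material repeats precisely. Leave every head attached, let each stray about 15 Å along the axis, and a simple model says you lose three quarters of the intensity. Removing half the heads does the same thing.

So ask whether the mass is still there. Sum your aligned segments without favouring the pretty ones, keeping protofilament number and defocus matched. Average down the filament and put the tubulin walls on one scale. Now take the area under the profile outside the wall, going wide enough to catch blurred heads. Subtract the plain microtubule's area, and divide by the difference between saturated and plain. That is your coverage estimate. A value near one with a dim line means the motor is attached and disordered.

The evidence behind this estimate is thin, and very floppy heads may vanish from it. Back it up by pelleting the motor with and without microtubules, in the same nucleotide and buffer, before you tell anyone that it has been released.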